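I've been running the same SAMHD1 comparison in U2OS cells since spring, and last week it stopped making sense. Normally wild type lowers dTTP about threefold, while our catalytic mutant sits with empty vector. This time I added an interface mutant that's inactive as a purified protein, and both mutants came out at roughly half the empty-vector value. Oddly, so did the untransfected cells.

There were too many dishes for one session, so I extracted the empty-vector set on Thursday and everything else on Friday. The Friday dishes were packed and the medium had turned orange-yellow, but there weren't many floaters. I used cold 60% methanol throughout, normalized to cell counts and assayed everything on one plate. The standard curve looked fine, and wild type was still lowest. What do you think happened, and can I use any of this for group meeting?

The Friday cultures most likely overgrew. Packed dishes and acidic, spent medium mean fewer cells in S phase, and dTTP falls as ribonucleotide reductase and thymidine kinase 1 decline, well before cells start floating. The untransfected cells are the giveaway, since they dropped just as far without any plasmid. Your empty vector was harvested a day earlier, so it is the wrong baseline, and nothing here suggests that either mutant is active.

A smaller contribution could come from incomplete extraction of dense dishes in the same methanol volume, or from a counting difference between days. If you have leftover extract, measure ATP per cell. Similar ATP on both days would favor a real dTTP decrease, while halved ATP would raise suspicion about recovery or normalization. Any saved lysate can be blotted for cyclin A or RRM2, which should be lower on Friday if growth slowed.

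You can use the Friday set for group meeting. Replot it as pmol per million cells with individual points, using Friday's untransfected cells as the reference, and show Thursday's empty vector separately, labeled by harvest day. Wild type is lowest and both mutants sit with untransfected cells, which fits your results since spring. Call the interface result preliminary, because it comes from one overgrown experiment without a matched vector control. It also needs a blot, as a poorly expressed mutant would look inactive too. Keep this run's fold changes out of your historical average.

For the repeat, seed about half as many cells, aiming for 60 to 70% confluence at harvest, and feed every dish the day before. Keep the interval from transfection to extraction fixed. If you need two sessions, stagger the seeding and transfection, and put a complete set of conditions in each. Collect three independent replicates, with a spare well per condition for EdU or DNA content. If untransfected cells still sit at half the empty-vector value when harvested together, try a fresh, sequence-verified vector prep, but I expect the gap to disappear.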